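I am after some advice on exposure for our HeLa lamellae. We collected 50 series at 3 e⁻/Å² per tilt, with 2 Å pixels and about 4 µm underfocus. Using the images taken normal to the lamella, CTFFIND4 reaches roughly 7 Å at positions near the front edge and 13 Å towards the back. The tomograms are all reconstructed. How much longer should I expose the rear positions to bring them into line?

What stands out is that your fits vary with position although every position received the same dose. Lamellae often thicken towards the back, and local thickness predicts how far a fit extends. The likely cause is that a greater depth of material mixes more defocus values and flattens the outer rings. Even at 9 e⁻/Å², I would expect those rear images to score higher and still stop near 13 Å.

First, measure the slab in a side view of each tomogram. Next, plot the fitted resolution of your normal-incidence images against those measurements, keeping the scores apart. If front and rear positions fall along one trend, note the thickness that gives 7 Å. Then polish future lamellae until the rear reaches that value, or place your targets only in regions that do.

Finally, collect again at 3 e⁻/Å² and see whether the rear is now both thinner and better fitted. That check matters because other properties may also change from front to back, and the plot alone cannot prove cause.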